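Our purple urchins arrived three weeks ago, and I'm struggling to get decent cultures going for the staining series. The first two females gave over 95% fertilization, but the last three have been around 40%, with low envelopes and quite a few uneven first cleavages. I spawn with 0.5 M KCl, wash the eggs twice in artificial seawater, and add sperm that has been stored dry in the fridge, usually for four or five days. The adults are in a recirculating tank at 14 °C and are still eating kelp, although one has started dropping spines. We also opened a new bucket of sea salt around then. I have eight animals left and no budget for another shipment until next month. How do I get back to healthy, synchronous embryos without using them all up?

Try fresh sperm first. Dry sperm can decline considerably over four or five days, making it the likeliest cause of poor fertilization. However, low envelopes and uneven cleavage also suggest bad seawater or stressed females, so test the new salt at the same time.

Split one female's eggs four ways, comparing old and fresh sperm in new and trusted seawater, borrowed if necessary. Dilute sperm just before use, to roughly 1:10,000 final, and score 100 eggs for envelopes at five minutes and cleavage at about two hours at 14 °C.

- If fresh sperm rescues both waters, use sperm within a day or two. Don't compensate by adding more, since polyspermy causes abnormal cleavage.
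- If trusted water rescues them, suspect the salt. Mix the dry bucket thoroughly, aerate a new batch overnight, and check for 33 to 35 ppt and pH 8.0 to 8.2. Calcium should be near 400 mg/l, as low levels impair fertilization.
- If all four are poor, suspect the eggs. Try another female, looking for uniform, round eggs without large germinal vesicles.

Isolate the animal dropping spines today and don't use it for cultures. Check tank ammonia, nitrite and salinity, and change a quarter to a third of the water using trusted seawater, especially if the new salt went in there too.

To spare the rest, inject just 0.1 to 0.2 ml of KCl or try gentle shaking, which often gives a partial spawn. Keep spawned animals separate until they stop shedding so they don't trigger the others, and record their sex.

Once a small test exceeds 90% fertilization, fertilize the main batch, wash out the sperm, and culture at a few hundred embryos per ml or fewer with gentle stirring. One good female can supply your whole series, so fix spares at every stage. If none performs, ask a nearby lab for gametes.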